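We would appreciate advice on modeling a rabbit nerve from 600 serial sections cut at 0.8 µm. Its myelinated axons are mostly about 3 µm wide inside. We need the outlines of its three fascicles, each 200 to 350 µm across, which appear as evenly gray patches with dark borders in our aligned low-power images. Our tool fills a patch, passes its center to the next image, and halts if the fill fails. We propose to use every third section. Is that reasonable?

The objects you are filling are whole fascicles, at least 200 µm wide, so yes, every third section is reasonable. Wider spacing becomes a false economy when a tool passes seeds along individual axons below roughly 4 µm. There, a tiny displacement loses the target, and failures multiply enough to outweigh the reduction in images. Your nerve contains such axons, but no seed has to stay inside one. A point at the center of your smallest fascicle has about 100 µm of room, which ordinary wandering and residual misalignment will not use up between images 2.4 µm apart.

Take the 200 selected images, confirm their alignment, and keep them in grayscale. Place one seed near the middle of each fascicle and let the tool run. Redraw any outline spoiled by a fold or a torn border, then scroll through the overlays to make sure that no fill has leaked into surrounding tissue. Set the slice interval to 2.4 µm when you build the surfaces, so that the model has the correct length.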